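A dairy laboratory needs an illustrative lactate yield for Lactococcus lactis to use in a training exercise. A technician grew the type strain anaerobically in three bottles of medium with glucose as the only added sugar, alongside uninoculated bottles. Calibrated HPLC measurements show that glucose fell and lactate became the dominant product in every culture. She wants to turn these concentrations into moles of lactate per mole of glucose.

Final lactate equals what the medium supplied plus what the cells released. Final glucose equals what the medium supplied minus what they consumed. Subtracting the matched blank isolates each change, giving:

Yield = (culture lactate − blank lactate) / (blank glucose − culture glucose).

The numerator depends on the enzymes of the particular strain in the bottle. It misrepresents the species when that strain has lost a pathway its relatives retain. This happens with formate in Gardnerella vaginalis. Its type strain, ATCC 14018, carries a premature stop in the pyruvate formate-lyase gene and releases none detectably, whereas UPII 315-A releases formate that a neighboring anaerobe can use. Type status counts only once function is established.

Here lactate, the expected product of the species, dominates the cultures being measured. The pathway plainly works, so the type strain is a sound choice. The technician should apply the formula to each bottle using molar concentrations, then report the mean and spread with the strain and medium named.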